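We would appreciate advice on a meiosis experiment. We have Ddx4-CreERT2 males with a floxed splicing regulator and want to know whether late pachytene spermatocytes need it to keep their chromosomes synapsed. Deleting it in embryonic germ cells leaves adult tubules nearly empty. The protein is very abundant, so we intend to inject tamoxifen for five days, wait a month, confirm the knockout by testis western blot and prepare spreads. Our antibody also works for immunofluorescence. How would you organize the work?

I would expect to collect within days of dosing. Even abundant proteins can disappear that quickly from spermatocytes, with no division needed. Your empty tubules suggest that deficient cells may die while their precursors fail to replace them. After a month, you could be spreading mostly cells that escaped deletion.

1. Run a pilot at 0, 2, 4, 6 and 8 days after the fifth injection, including tamoxifen-treated controls. If males are scarce, keep the first three dates.

2. Count late pachytene cells per tubule cross-section. Stage tubules with peanut agglutinin, identify the cells with SYCP3 and H1t, and locate death with TUNEL. Spreads give only proportions, so you need sections.

3. Co-stain for your regulator and score the negative fraction separately in zygotene and pachytene. Your blot would confuse protein depletion with loss of the cells that express it.

4. Calculate usable yield as late pachytene cells per tubule multiplied by their negative fraction. Take the earliest day when most are negative and counts are close to control values. This choice matters most, because holding out for complete depletion can cost you nearly all the cells within a few more days.

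5. Look for selection. If pachytene counts and their negative fraction both fall while zygotene cells stay negative, suspect death or upstream arrest. Confirm depletion in every experimental male, since efficiency varies.

6. Establish when the scored cells lost the protein. Pachytene lasts about a week, so late pachytene cells on day 2 left zygotene before dosing ended. If day 0 zygotene cells retain the protein and have normal RPA2 foci, later defects probably reflect failure to maintain synapsis, which is your question.

Pencil in day 2, but the evidence for that date is narrow and your gene may differ. If counts stay level while depletion keeps improving, lengthen the pilot and collect later.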